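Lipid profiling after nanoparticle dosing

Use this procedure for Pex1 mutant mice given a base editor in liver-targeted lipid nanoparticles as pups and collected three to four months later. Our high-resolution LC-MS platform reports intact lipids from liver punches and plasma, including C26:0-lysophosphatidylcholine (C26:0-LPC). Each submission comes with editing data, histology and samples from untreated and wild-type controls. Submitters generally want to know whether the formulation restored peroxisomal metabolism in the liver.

1. Expect C26:0-LPC to stay near untreated levels, even in liver. Its sources and turnover differ from those of bulk C26:0, so it can miss successful correction.
2. Hydrolyze a second punch and measure total C26:0, because this larger pool should approach wild type in well-edited liver.
3. Judge the formulation by that total, editing and histology. If they show recovery, persistent LPC does not establish failure.
4. Compare each marker with both controls, because the evidence covers only one mouse model, viral delivery and about four months.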